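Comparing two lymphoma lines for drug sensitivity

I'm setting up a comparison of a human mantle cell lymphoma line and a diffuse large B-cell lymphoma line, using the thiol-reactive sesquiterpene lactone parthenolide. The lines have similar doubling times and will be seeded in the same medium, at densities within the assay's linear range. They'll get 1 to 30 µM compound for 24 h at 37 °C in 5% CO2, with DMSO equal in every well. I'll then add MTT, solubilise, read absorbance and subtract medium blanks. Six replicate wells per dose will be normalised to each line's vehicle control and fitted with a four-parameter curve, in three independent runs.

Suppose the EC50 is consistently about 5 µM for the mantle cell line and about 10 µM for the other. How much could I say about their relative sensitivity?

Let's put the amounts side by side. MTT is typically around 1 mM, against 5 to 10 µM parthenolide at the midpoints. Even a one-to-one reaction would consume only about 1% of the dye, and parthenolide is an electrophile with little ability to reduce tetrazolium. Direct interference is therefore a poor explanation for a twofold shift between lines.

Could the drug run short? At roughly half a million cells per mL, a picolitre per cell and a few millimolar glutathione, we have about 1 to 2 µM cellular glutathione across the well, plus protein thiols and resynthesis. That is near enough to the dose for large differences in cell mass to matter, so we should seed comparably. Serum binding is shared through the common medium, while a difference in thiol content per cell would be part of real sensitivity. Similar doubling times also remove the main growth bias.

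Provided both curves have well-defined, similar lower plateaus, we can say this mantle cell line is about twice as sensitive to parthenolide by 24-hour MTT under these conditions. We should report the EC50 ratio with its confidence interval. It does not distinguish killing from metabolic suppression, or establish a difference between the two lymphoma types generally.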